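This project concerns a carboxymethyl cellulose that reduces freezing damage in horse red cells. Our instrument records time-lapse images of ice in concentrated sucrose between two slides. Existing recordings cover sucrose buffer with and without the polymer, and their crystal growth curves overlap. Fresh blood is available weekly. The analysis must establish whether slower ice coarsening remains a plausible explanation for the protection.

The primary comparison will be polymer plus cells against cells alone. The existing recordings describe only intrinsic activity, and could miss inhibition that emerges in a cell suspension.

**Samples.** Each session will include buffer, polymer in buffer, washed cells, and washed cells with polymer at its protective concentration. Hematocrit will be matched within each comparison. We will test the value used for freezing and a surrounding series, with 8% as a reference, in at least three independent preparations.

**Recording.** Every sample will contain 60% sucrose by weight. We will freeze 6 μL rapidly between slides, hold it at −8 °C, and capture a frame every two minutes for 50 minutes. G will be the average size of the ten largest crystals in a field.

**Estimation.** We will plot all four growth curves and calculate the following at the final frame:

D = log[G(polymer + cells)/G(cells)] − log[G(polymer)/G(buffer)].

Dividing by the cells-only value allows for obstruction by the cells themselves. D will be tested as the interaction in a two-way analysis of variance on log G. Preparations will count as replicates, but successive frames will not. We will conclude that inhibition is cell-dependent only if both D and its first term are clearly negative.

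**Checks.** The same groups, without sucrose, will be splat-frozen and measured after 20 minutes at −8 °C. If an interaction appears, polymer with lysate will help assess the role of released contents.

**Interpretation.** Inhibition at the freezing hematocrit will be reported as a possible contributor to protection, without claiming causation. Inhibition confined to denser suspensions will be labeled as such. No inhibition at the freezing hematocrit will weigh strongly against the mechanism. Because cell dependence has little supporting evidence so far, we do not assume that this polymer will display it.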